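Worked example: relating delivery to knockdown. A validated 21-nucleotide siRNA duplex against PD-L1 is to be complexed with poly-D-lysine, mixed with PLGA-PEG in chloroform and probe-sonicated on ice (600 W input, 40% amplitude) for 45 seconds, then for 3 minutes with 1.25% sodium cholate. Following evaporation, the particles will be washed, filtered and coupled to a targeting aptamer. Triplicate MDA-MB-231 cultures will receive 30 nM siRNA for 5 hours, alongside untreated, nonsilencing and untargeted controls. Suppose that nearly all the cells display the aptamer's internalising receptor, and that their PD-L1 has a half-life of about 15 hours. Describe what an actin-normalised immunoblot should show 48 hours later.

Your blot reports total PD-L1 protein, including whatever was made before silencing began, so turnover could hide a good response. Here, though, 48 hours is 3.2 half-lives, leaving only about 11% of the original protein. An immediate 70 to 80% cut in synthesis would leave roughly 30 to 40% of the starting level, and gradual release would leave somewhat more.

I also considered whether the particles could enter without supplying active siRNA, because of sonication damage or tight binding to protease-resistant poly-D-lysine. That would leave the band at untreated intensity despite good uptake. However, a short, complexed duplex on ice is resistant to shearing, and cellular polyanions can displace it without digesting the polylysine. At 30 nM, with a validated sequence and nearly all cells bearing the receptor, these losses are more likely to limit knockdown than abolish it.

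A band could also fade without silencing if the carrier or residual cholate harmed the cells. Washed particles and a five-hour exposure make a large effect unlikely, and it would appear in your nonsilencing lane too.

You should see a clearly weaker, but still visible, glycosylated PD-L1 band at about 45 to 55 kDa in the targeted lane. As a rough estimate, expect 30 to 50% of the untreated PD-L1-to-actin ratio, with the exact depth depending on endosomal escape. Nonsilencing particles should resemble untreated cells, untargeted particles should give a smaller reduction or none, and actin should stay steady.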